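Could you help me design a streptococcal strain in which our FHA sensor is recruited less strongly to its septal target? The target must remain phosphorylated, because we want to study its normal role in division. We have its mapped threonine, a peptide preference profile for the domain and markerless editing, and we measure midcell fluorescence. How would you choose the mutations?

You need to loosen an interaction between complete proteins, and your profile describes only a small piece of it. Binding can survive damage to such a piece, probably through contacts elsewhere or a large supply of sites.

Designing from the profile alone could therefore leave more sensor on your target than you expect. Removing the threonine would work, but would sacrifice the phosphorylation you need.

Since FHA recruitment in cells depends on more than the local phosphopeptide, model the entire phosphorylated target with the domain and look beyond the usual binding loops. One predicted contact pairs a helix 14–18 residues downstream with the loop between strands 7 and 8, but take positions from your own models. Change two residues on each side, separately and together, borrowing loop residues from a non-recruiting homolog. Confirm unchanged phosphorylation and sensor abundance, and inspect for aggregates. Expect some signal to remain, possibly because this target provides most of the reachable phosphothreonine.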